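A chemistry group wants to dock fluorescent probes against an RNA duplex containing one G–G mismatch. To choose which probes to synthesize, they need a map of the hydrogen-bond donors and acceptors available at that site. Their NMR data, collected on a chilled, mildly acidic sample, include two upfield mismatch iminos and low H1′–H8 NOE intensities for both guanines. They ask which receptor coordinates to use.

The available groups depend on base orientation. Since NOEs scale as r⁻⁶, syn should exceed anti by (3.7 Å/2.5 Å)⁶, or about tenfold. Exchange between syn–anti and anti–syn can broaden that advantage away, so low intensity cannot establish anti. Cold acid slows proton exchange with water, so a visible imino need not be bonded. The data therefore fit an alternating Hoogsteen pair with one imino exposed. Trap one orientation with N1-methylguanosine, checking for a C8 roughly 4 ppm downfield and otherwise undisturbed surviving iminos. If confirmed, dock against both orientations separately.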